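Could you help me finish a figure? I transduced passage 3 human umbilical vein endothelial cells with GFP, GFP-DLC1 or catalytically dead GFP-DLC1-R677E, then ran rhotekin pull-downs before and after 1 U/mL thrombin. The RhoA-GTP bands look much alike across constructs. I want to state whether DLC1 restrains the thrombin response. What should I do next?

Measure Rho at the basal membrane before concluding anything. DLC1 can block activation there without lowering total RhoA-GTP, so your blots may be a false negative.

Coexpress each construct with dT-2xrGBD, a sensor that relocates to endogenous active Rho. Using total internal reflection fluorescence (TIRF) microscopy, image every 10 seconds, from 3 minutes before thrombin until 12 minutes after. Divide each footprint's background-subtracted mean intensity by its prestimulus mean, and compare constructs at 2 minutes across at least three independent experiments. A flat DLC1 trace, with both controls rising, supports local inhibition.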